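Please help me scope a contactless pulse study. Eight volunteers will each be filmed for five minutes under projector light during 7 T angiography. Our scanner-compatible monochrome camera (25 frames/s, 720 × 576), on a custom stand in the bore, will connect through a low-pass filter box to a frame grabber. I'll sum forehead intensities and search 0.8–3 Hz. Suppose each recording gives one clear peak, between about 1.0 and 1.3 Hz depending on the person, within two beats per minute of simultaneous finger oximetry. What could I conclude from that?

Each heartbeat slightly changes the light returned by the forehead, and summing pixels brings that faint rhythm above the noise. At 25 frames/s, your search band is comfortably sampled. Gradient vibration or radio-frequency interference could obscure it, but then you would see no clear peak, or one tied to sequence timing. Neither would match each volunteer's own pulse across 60–78 beats per minute, so interference does not undermine this result.

You could conclude that the setup measures average pulse rate without contact during this 7 T angiography sequence, within two beats per minute of oximetry in these eight volunteers. Beat-by-beat timing for cardiac gating would be a separate study.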